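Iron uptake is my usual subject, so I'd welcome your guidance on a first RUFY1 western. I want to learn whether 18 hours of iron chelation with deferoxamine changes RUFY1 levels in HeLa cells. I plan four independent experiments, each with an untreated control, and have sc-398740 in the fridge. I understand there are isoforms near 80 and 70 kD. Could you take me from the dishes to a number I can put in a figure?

The bands on a western appear wherever the antibody binds, and an unrelated protein can run at the same size as the one you want. That matters for your antibody. In HeLa lysates, sc-398740 detects the long RUFY1 isoform at about 80 kD, but its 70 kD band is non-specific and is still there after RUFY1 knockdown. Reading it as the short isoform would mean following mainly something else. Adding it to the upper band would introduce background which, if steady, mutes the apparent response to chelation. Keeping it out is the most important part of this plan.

1. Harvest each treated dish alongside its control. Extract in RIPA plus protease inhibitors on ice for 30 minutes.

2. Centrifuge at 16,000 × g for 10 minutes, keep the supernatants, and determine their protein concentrations.

3. Load equal protein for SDS-PAGE, with each pair on the same gel. Run until there is a clear gap between 70 and 80 kD.

4. Transfer onto PVDF, then block in 10% skim milk overnight.

5. Incubate with sc-398740 for 2 hours, wash, incubate with HRP secondary for 1 hour, and wash again. Use both antibodies at room temperature in PBS with 0.05% Tween 20.

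6. Develop with ECL and capture an exposure below saturation. Detect α-tubulin in the same lanes.

7. Draw a box around the 80 kD band only, and subtract local membrane background. This avoids the lower band's signal regardless of its origin or its response to iron.

8. Divide each 80 kD reading by its α-tubulin reading, then divide the treated value by the untreated value within each experiment.

Since this leaves the short isoform unmeasured, plot your four ratios as "long-isoform RUFY1, deferoxamine relative to untreated", and mark the 70 kD band as non-specific on the blot image.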